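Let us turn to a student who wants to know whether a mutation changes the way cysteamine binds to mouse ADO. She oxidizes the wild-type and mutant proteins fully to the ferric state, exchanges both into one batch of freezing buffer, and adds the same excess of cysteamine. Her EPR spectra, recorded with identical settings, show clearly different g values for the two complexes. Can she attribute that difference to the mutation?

You might wonder about the freezing buffer, since these often contain glycerol. Recall when that matters. With ferrous mouse ADO, concentrated glycerol appears to favor cysteamine binding through both thiolate and amine, and 55% raises catalytic efficiency about sevenfold. Two ferrous samples with unequal glycerol can therefore look like different enzymes.

But her iron is ferric, and the ferric cysteamine complex does not show that response. Her samples also share one buffer, as any spectra being compared should. She has no reason to run a glycerol series before interpreting them.

So she proceeds in the ordinary way. She subtracts the buffer background, checks that the microwave power is not saturating the signals, and simulates each spectrum to obtain its g values and the proportions of its components. Then she repeats the measurement with independent preparations. If the difference holds, she concludes that the mutation changes the iron's environment in the ferric complex. Whether it changes turnover is a separate question, which requires an assay of the ferrous enzyme.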